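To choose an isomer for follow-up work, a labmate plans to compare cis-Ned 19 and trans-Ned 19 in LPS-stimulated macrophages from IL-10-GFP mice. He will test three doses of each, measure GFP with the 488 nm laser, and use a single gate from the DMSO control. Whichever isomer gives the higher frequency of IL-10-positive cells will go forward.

These frequencies come from counting cells whose GFP plus background exceeds a cutoff. Trans-Ned 19 raises that background in mouse CD4+ T cells, even without UV. If either isomer does so in macrophages, he could end up choosing whichever adds more background.

He should compare DMSO with each isomer's top dose in identically stimulated wild-type macrophages. With no shift or extra gate crossings, one gate will do. Otherwise, it is defensible to set cutoffs on wild-type cells matched for isomer and dose, and he should rank the isomers using those.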